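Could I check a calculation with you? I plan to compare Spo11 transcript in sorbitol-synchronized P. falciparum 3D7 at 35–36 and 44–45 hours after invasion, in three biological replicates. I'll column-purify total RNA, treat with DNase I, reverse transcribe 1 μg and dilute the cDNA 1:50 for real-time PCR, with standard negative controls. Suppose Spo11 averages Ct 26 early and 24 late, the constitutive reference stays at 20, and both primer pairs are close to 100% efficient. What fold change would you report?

At close to 100% efficiency, the product doubles every cycle, so each cycle earlier means twice as much starting template. The reference corrects for differences in input, and your 1:50 dilution cancels because both stages get it.

The primers could also amplify genomic DNA, and late schizonts carry more genomes, so could carryover be creating the rise? It would have to supply a sizeable share of the signal at Ct 24 to 26, which is unlikely after column purification and DNase I. It would also be obvious in the no-RT wells of your standard negative controls. Even a signal there five cycles behind the sample would amount to only about 3%, so I'd take the numbers as they stand.

Early, ΔCt is 26 − 20 = 6, and late it is 24 − 20 = 4. That gives a ΔΔCt of −2 and a fold change of 2² = 4. I'd report about fourfold more Spo11 transcript at 44–45 hours than at 35–36 hours, normalised to the reference, with error calculated from the three replicates' ΔCt values.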